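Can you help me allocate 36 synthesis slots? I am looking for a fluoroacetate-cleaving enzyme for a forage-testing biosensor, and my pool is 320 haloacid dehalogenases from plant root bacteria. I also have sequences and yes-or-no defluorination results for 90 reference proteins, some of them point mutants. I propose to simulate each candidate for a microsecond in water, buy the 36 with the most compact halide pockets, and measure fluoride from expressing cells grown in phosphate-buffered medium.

Use your 90 references before spending that computer time. Halide-pocket compactness in water does not discriminate between enzymes that defluorinate and those that do not, so your cutoff risks excluding useful ones. Picking a clade has the same weakness. Residues far from the pocket can also count: in one homolog pair, replacing the last 41 residues on top of the active site adds weak defluorination to an otherwise dechlorinating construct, perhaps through tail mobility or perhaps just through improved folding or turnover.

First, establish which ranking works. Make a full-length alignment with the ends intact, cluster the references, and keep every point mutant in its parent's cluster. Leave whole clusters out while you fit a 1,000-tree random forest, using stratified 80/20 splits and thrice-repeated 10-fold cross-validation for tuning. The forest must rank the omitted enzymes better than nearest-homolog ranking does to earn priority.

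Second, use twelve slots for a varied mix of high and low scorers, tested beside positive and negative controls. Your medium needs removing, because phosphate interferes above 100 µM. Give the cells two washes, each with 2 mL of 20 mM HEPES at pH 8, resuspend in 1 mL, and allow 24 hours at 37 °C with 1 mM fluoroacetate.

Third, treat 200 µL of supernatant with 40 µL of newly prepared 7.8 M HCl containing 400 µM xylenol orange and 250 µM zirconium. Record A480/A540 inside 15 minutes, calibrating in negative-control supernatant. Ratios over 1.8 correspond to more than 100 µM fluoride, and ratios under 1.2 to less than 10 µM. A parallel chloride assay with 30 mM chloroacetate reveals whether a fluoride-negative protein works as a dehalogenase. Purify the hits and confirm them by ion chromatography.

Finally, assign the other 24 slots. If the forest beats the baseline and enriches for hits, take 0.8 and 0.5 as rough opening boundaries, buying mainly diverse genes above the first and only a few at or below the second. Otherwise follow homolog ranking if it performs well, or buy the broadest set you can.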